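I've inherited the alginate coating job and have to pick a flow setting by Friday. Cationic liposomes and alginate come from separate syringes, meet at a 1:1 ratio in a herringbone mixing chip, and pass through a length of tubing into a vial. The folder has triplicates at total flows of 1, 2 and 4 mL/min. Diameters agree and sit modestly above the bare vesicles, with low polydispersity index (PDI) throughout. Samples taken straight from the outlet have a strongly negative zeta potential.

The two streams meet continuously inside a chip, and the particles are already negative when they leave the tubing. Each portion of liposomes gets its own portion of alginate and is carried away, so fresh vesicles never enter a pool of coated ones.

That settles how I read the matching sizes. Had someone dripped these liposomes into a beaker of alginate, I would distrust the agreement. Early vesicles would turn negative and probably stick to the positive ones following them, and every slow feed could clump to a similar degree. I would then need an almost instantaneous addition for comparison. Here that encounter doesn't occur, and the vial only brings negative particles together. I can take the triplicates at face value and choose on practical grounds.

First, I'll measure diameter, PDI and zeta potential on this week's bare liposomes, so that I have a current reference.

Second, I'll keep both concentrations and the 1:1 ratio as they are and select 4 mL/min, provided the pump runs smoothly and the fittings hold. Collection time is volume divided by total flow, so 20 mL will take five minutes. A longer collection doesn't change what any one vesicle experiences at the junction.

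Third, I'll prime both lines and send the initial output to waste until the flows are steady. I'll stop collecting before either syringe empties, which keeps poorly coated material out of the product.

Fourth, I'll make three confirmation batches and compare their size and PDI with the reference and the existing records. I'll confirm the negative charge and have one sample imaged by electron microscopy as ordinary characterization.

Finally, I'll write that flow had no detectable effect between 1 and 4 mL/min on this chip with this formulation. I won't claim anything outside that range, and I see no reason to add a rapid injection experiment before Friday.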